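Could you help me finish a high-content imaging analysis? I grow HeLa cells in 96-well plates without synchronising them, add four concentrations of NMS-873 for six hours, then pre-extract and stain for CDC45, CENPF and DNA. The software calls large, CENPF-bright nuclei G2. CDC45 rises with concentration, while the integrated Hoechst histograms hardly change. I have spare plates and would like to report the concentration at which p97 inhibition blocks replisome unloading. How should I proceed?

Use the spare plates to find out whether cells still travel through S phase at each concentration. Six hours without p97 activity appears to halt the whole cycle nearly in place, leaving the Hoechst histogram much as it was. Because stalled forks keep their CDC45, your curve could reflect stalling as well as failed unloading.

1. Give 10 µM EdU for 20–30 minutes **before any NMS-873**, and fix one plate straight away for a baseline.
2. Wash the other plates and add your concentration series, with vehicle wells on each.
3. Fix plates at three hours, at six hours and when a pilot shows vehicle cells have completed S phase. Skip pre-extraction and wash gently to preserve mitotic cells.
4. Detect EdU, DNA and phospho-histone H3.
5. Using integrated Hoechst intensity in undivided EdU-positive nuclei, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Confirm that vehicle wells move from around 0.5 towards 1. Plot the gain against concentration beside your CDC45 curve, and also score labelled cells reaching 4N or reappearing in G1.
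6. Score mitotic fractions, and pulse a separate plate with EdU at the end. Expect both readings to drop at effective doses. That last pulse measures synthesis but cannot tell you the distance covered.

Revisit your classifier too. Inhibiting p97 makes G2 nuclei smaller and dims CENPF, so both of your criteria can discard real G2 cells. Check the calls against DNA content.

Wherever the cohort keeps up and synthesis is normal, extra G2 CDC45 supports an unloading block. Wherever it falls behind, report CDC45 retention of potentially mixed origin, even among nuclei with equal DNA. Add wells depleted of LRR1 or UBXN7 to confirm that you can detect retention while EdU incorporation stays normal.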